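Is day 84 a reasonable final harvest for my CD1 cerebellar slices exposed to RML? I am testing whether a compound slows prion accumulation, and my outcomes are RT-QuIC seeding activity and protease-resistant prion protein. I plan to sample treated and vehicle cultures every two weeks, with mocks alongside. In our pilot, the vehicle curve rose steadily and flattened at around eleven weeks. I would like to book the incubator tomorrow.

Yes, go ahead with day 84. Twelve weeks is too short when the question is whether a compound saves neurons, because wild-type slices can follow the live animal's course, with detectable neuronal and synaptic loss trailing the prion plateau by about two months. That kind of experiment needs comparisons on days 140–168.

Both of your outcomes measure prion accumulation, and your pilot shows that the schedule covers the rise and reaches the plateau. You have no reason to wait for degeneration.

Plot log10 seeding activity against time for each group and compare the curves using independent cultures. Pay particular attention to the rising phase, since a slowed culture may eventually catch up with the controls. Check that mocks stay negative, and cross-check against protease-resistant prion protein, as the two measures can diverge late. Include your usual viability and assay interference controls so that toxicity or carried-over compound cannot mimic a benefit. Then report the result as an effect on accumulation.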